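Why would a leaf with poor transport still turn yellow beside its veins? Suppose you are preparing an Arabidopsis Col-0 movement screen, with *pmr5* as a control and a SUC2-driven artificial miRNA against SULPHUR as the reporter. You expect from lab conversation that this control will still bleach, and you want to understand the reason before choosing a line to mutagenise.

The control will indeed keep distinct, smaller halos, although dye crosses its leaves only about a third to half as well as normal. The cause is unsettled. Phloem delivery and primary plasmodesmata may carry the miRNA around a defect in secondary plasmodesmata, or a partial loss may just be hard to see in a halo. The procedure is the same under either explanation.

1. Use a single-locus line expressing the miRNA from ATML1, at an abundance close to your SUC2 line's. Bleaching then depends on transfer from epidermis to mesophyll, and *pmr5* visibly regreens.
2. Avoid assigning the defect to a channel type from the contrast between reporters, because that contrast cannot identify one.
3. Select M2 plants with a smaller chlorotic fraction of the rosette than the parent. Expect incomplete regreening, as in your control.
4. Determine the mesophyll/epidermis miRNA ratio in candidates with low abundance, because a shortage of miRNA does not exclude faulty transport. Carry forward those whose ratio is lower than the parent's.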